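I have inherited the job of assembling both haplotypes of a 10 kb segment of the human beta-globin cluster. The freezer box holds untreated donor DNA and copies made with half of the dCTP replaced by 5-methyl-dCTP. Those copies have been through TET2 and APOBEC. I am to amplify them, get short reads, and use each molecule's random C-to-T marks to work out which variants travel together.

My first instinct is to use plain dNTPs, because the marks are already fixed. But at this length, that can leave me with almost no full-length product. The decision that matters most is to supply 5-methyl-dCTP again during amplification. It can rescue the reaction, and it keeps the marks intact because it still pairs with G. The mechanism is unknown, and I cannot count on cooler extension as a substitute.

First, I need a long-range polymerase that reads uracil and incorporates the methylated nucleotide, ideally with separate dNTPs. I will confirm that the primer sites resist conversion or convert predictably.

Each 50 µl reaction gets converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. The nucleotides will be 100 µM 5-methyl-dCTP, 100 µM dCTP, and 200 µM each of the other three.

After two minutes at 94 °C, I will cycle through 15 seconds at 94 °C, 30 seconds of annealing suited to my primers, and 10–15 minutes at 65–68 °C, adjusting for the enzyme. Methylated product may need stronger denaturation.

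These are starting values, since neither the gain nor the best ratio is established. I will include an ordinary-dNTP control, sample both tubes between 15 and 30 cycles, and pick the fewest cycles giving enough full-length DNA on a gel. If yield is poor, I will change the methylated fraction before the extension temperature.

Once reads arrive, I will check for roughly 40–60% cytosine conversion and count distinct patterns to estimate template numbers. I want at least 100-fold coverage per template, plus reads from the untreated DNA to restore the original bases. Haplotype switches within a molecule will flag chimeras. Each template carries roughly seven substitution errors, so each haplotype consensus needs at least ten templates.

Finally, I will label the leftovers as artificially methylated, since that could affect digestion, cloning or direct long-read basecalling.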